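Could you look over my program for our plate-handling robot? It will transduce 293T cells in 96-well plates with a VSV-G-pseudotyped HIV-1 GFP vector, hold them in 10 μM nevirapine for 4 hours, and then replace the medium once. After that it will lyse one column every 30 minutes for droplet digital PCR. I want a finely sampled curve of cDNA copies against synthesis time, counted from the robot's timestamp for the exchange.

The timestamp tells you when the medium changed, but you can't take it as the start of synthesis. With this vector, cell line and pulse, cDNA synthesis remains suppressed in fresh medium, although nevirapine binds reversibly. Automating the exchange and counting droplets won't alter that.

Program a pilot plate with four groups: no drug, drug throughout, your pulse with one exchange, and your pulse with several wash cycles. Lyse wells 0, 2 and 4 hours after removal and quantify late cDNA by qPCR or your droplet assay. The first two groups show normal synthesis and a sustained block. Look for when the pulsed groups begin climbing, since particle decay may reduce their final yield even after a prompt restart.

Why would a reversible block outlast the exchange? Nobody knows. Residual drug is a serious candidate, as your dose is roughly 100 times the inhibition constant, while off-target or cellular effects are only conjecture.

Keep your program if both pulsed groups rise promptly, and add the wash cycles if only the washed group does. If neither does, pilot a shorter pulse before running the full plate.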